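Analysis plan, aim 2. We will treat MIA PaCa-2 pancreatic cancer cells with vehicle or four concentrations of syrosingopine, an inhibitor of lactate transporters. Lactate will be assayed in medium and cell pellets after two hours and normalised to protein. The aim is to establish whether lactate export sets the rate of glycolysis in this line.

Plotting output against dose is customary but ambiguous. Accumulating lactate can largely restore efflux in pancreatic lines, while slight cytoplasmic acidification, from drug or medium, slows glycolysis directly. We will therefore plot sustained flux over 16 hours against permeability, measured from the intracellular pH rise on lactate withdrawal, tracking intracellular pH at every dose. Unchanged flux despite lower permeability will indicate compensation. A proportional fall at constant pH will support export limitation. Because findings vary (breast cancer and osteosarcoma output can stay depressed, and lactate slows mouse T-cell glycolysis), we will also check tolerance to added lactate.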